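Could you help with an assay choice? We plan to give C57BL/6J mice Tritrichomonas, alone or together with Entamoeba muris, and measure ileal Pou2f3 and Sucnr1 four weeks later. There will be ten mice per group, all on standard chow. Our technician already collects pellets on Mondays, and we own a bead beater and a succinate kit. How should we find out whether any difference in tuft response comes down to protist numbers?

Your easiest sample is material that has left the animal, while your question concerns the population still inside. Departures needn't keep step with residents, particularly if some residents stay close to a surface. A population can then shrink with little change in what you collect.

Pellets probably have this weakness, since they may reflect shedding and miss protists in mucus. They could make your groups look equally colonized, and send you searching for an immune mechanism to explain what might simply be fewer protists.

In this co-infection, fecal Tritrichomonas copies can hold steady while cecal burden falls, and it is cecal burden that tracks ileal tuft transcripts. Ileal contents are no substitute, because qPCR on them often fails or scatters. Nor will your kit settle it, as cecal succinate can stay high when the response weakens.

Add uninfected and E. muris-only controls, and take cecal contents, feces and distal ileum from every mouse. Extract DNA from about 150 mg of contents or feces, bead-beating before and after five minutes at 95°C. Run ribosomal DNA qPCR against purified amplicon diluted from 10⁷ copies downward. Then plot each animal's transcripts against its cecal and fecal copies separately, before proposing altered metabolism or suppression.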